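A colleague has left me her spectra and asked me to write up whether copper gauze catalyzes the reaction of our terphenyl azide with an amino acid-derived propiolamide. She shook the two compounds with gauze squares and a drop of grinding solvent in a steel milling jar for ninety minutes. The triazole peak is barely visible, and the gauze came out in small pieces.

Spectra like these can arise when bulky partners are milled briefly over copper that breaks up without becoming very active. Sodium ascorbate can help even though the catalyst is a metal, so the attainable yield could be several times higher.

After clearing the azide for heat, impact and residual sodium azide, I will run small parallel jars, one with 1.0 equivalent of ascorbate and one without. I will quantify both by NMR against a standard at 3, 6 and 8 hours. The benefit is only thinly documented, so my write-up will wait for those curves.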